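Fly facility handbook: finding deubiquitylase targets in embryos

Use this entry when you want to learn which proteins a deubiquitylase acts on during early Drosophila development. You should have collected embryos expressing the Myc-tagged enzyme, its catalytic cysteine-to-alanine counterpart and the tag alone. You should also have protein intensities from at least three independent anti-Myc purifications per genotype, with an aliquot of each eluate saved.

These intensities come from complexes formed in cytoplasm rich in free ubiquitin. The inactive bait may capture substrates, or it may fill with ubiquitin and miss them, so selecting only mutant-enriched proteins can remove true targets.

1. Test each bait against the tag control, and pool all hits reaching twofold enrichment at a 5% false discovery rate. This is the essential step, because discovery then survives a failed trap.

2. Label hits by bait-normalised log2(mutant/wild type), but delete none on that basis. Reproducible binders missing from the mutant may be substrates that it cannot accept.

3. Blot the saved aliquots for ubiquitin without running 8–17 kDa off the gel. Blockage is inferred from limited evidence, so each enzyme needs checking. A high smear fits trapping, whereas strong mutant-only mono- or di-ubiquitin means that wild-type-only hits should be followed up first.

4. Verify binding by reciprocal and endogenous immunoprecipitation. Then wash the purified, ubiquitylated candidate with 1 M NaCl, add recombinant enzyme or tag alone, and blot for ubiquitin, because association does not prove cleavage.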